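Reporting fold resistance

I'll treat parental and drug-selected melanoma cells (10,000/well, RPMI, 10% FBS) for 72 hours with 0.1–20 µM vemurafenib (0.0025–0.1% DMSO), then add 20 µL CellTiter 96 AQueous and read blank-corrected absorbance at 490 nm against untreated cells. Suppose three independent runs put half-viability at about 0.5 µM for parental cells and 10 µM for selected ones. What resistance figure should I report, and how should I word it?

The drug enters the well with DMSO, which rises with dose and is absent from your untreated reference, so any solvent toxicity would be credited to vemurafenib. That would affect the selected cells most and understate their resistance. However, their midpoint falls at no more than 0.1% DMSO, which usually costs melanoma cells a few percent of signal at most. It would take a loss of tens of percent to change your conclusion. A 0.1% vehicle control would document this, but I wouldn't expect it to move the figure appreciably.

Once in the medium, much of the vemurafenib binds serum protein, leaving only part free to enter cells and reach BRAF. Both populations see the same 10% FBS, so this largely cancels in the ratio. Binding may not be perfectly proportional at higher doses, which is a reason to quote nominal concentrations and the serum content, but it couldn't plausibly create a twentyfold gap.

The cells then arrest, die or keep growing, and those remaining reduce MTS to a soluble formazan. Nothing is washed away or extracted, and your blank removes the medium's contribution. The absorbance therefore reflects cell number and metabolic activity together, so half the signal need not mean that half the cells died. That affects the wording, while the comparison remains valid.

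Report approximately 20-fold resistance, from 10 µM divided by 0.5 µM. You could write: “Selected cells were approximately 20-fold more resistant to vemurafenib than parental cells (IC50 about 10 versus 0.5 µM; 72-hour MTS assay in RPMI with 10% FBS; three independent experiments). IC50 was the nominal concentration reducing blank-corrected absorbance to 50% of that of untreated cells, and DMSO did not exceed 0.1%.” Add the range or confidence interval of the three per-run ratios.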